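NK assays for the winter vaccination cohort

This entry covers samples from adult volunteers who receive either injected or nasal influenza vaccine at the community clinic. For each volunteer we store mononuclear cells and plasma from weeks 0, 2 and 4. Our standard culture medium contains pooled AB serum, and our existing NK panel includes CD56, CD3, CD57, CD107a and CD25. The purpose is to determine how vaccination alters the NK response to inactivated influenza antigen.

Signals in these cultures come from several sources. Influenza-specific IgG already in the AB pool binds antigen and drives CD107a and CD25, leaving both nearly level across visits. CD25 additionally requires type I interferon, but shows no detectable IL-2 requirement. IFN-γ depends on IL-2, tolerates IgG removal and can rise after vaccination, so add it to the panel as the primary cellular readout.

1. Deplete half of a batch-tested serum lot on protein G Sepharose and filter it sterile. Expect antigen-specific ELISA to show a reduction of around 95–98%. Using one lot keeps other serum components matched.
2. Thaw all of a volunteer's visits at once and allow 4–6 hours of cytokine-free rest. This limits handling differences.
3. Seed 200,000 cells per well in 10% intact or depleted serum, with and without antigen, for 18 hours. Include anti-CD107a throughout to capture degranulation, and monensin and brefeldin A for the last three hours to retain IFN-γ.
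4. Support weak responses with IL-12 at 12.5 pg/ml and IL-18 at 10 ng/ml. Run cytokine-only wells so that their effect can be subtracted.
5. Include separate wells with IL-12 at 5 ng/ml and IL-18 at 50 ng/ml. Cytomegalovirus-seropositive volunteers show enhancement here, but little with antigen.
6. Correct for matched controls, then calculate intact minus depleted for the IgG share, and later visit minus week 0 within one medium for cellular change. Group by cytomegalovirus status and CD57, since averages conceal differences. Expect only about half of volunteers to gain IFN-γ.
7. Compare CD107a on week 0 cells given autologous week 0 or week 2 plasma, using split antigen for six hours. Only this step tests vaccine-induced antibody. Keep vaccines separate, because injection can raise the response whereas nasal dosing is not expected to.
8. Repeat step 7 with week 4 plasma, whole inactivated virus or 18-hour cultures, because reports conflict even on direction.
9. Validate locally, since outside results are mixed. Depletion should lower CD107a and CD25 while preserving IFN-γ, and anti-IL-2 should lower IFN-γ relative to isotype.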